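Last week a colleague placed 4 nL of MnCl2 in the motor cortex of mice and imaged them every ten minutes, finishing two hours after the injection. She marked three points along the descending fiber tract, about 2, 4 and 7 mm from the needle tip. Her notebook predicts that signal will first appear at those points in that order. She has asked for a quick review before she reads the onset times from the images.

Most people would rank the points by distance, and here that is right. Distance misleads when you ask which of two late scans, such as 6 h and 24 h, will be brighter. By then manganese has long since arrived, and remote targets may be fading as the source empties. Her scans cover the first two hours and measure first appearance, while the tracer is still traveling. Dividing length by roughly 5 mm/h gives about 25, 50 and 85 minutes, although detection may lag. She should go ahead as planned.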